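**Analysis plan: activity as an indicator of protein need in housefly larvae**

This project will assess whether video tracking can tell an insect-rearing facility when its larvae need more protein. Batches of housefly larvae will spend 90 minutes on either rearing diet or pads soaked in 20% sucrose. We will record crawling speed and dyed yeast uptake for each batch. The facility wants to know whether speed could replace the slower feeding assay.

Parallel increases will not validate speed. In Drosophila larvae, this exposure also causes thirst, approximately doubling drinking, and water restores crawling without protein. Whether houseflies respond similarly needs checking.

We will therefore measure drinking and add batches given 15 minutes on water after sucrose, keeping rinses short and consistent. Speed and yeast uptake will each be compared across rehydrated, fed and continuously exposed batches. If water restores speed, we will reject speed as a protein indicator under this protocol. Persisting differences will count as possibly nutritional and be retested after restoring protein.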